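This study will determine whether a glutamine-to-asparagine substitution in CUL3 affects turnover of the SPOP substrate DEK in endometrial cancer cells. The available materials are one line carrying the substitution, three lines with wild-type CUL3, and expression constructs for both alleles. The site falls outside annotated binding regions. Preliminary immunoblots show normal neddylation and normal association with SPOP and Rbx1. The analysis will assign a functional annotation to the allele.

Assembly will not decide the annotation, because mild scaffold substitutions may, on limited evidence, impair substrate capture in intact complexes. We will assess two endpoints. The first is DEK recovered per immunoprecipitated SPOP with vector, wild type or variant, at matched expression after brief proteasome inhibition. The second is the change in DEK in each line after separate, confirmed depletions of CUL3 and SPOP. A neutral annotation requires preserved binding and a DEK increase in the carrier line. If wild-type lines show no increase, the test will be considered uninformative.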